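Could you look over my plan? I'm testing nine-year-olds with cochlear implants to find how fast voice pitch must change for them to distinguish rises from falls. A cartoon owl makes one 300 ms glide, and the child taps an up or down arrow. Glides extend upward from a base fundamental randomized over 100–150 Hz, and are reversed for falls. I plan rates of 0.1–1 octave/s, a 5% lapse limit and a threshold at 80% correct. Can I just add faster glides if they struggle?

Your thresholds would confuse sensitivity with a habit of calling high sounds "up". Randomizing the base leaves that habit intact, and faster falls reach higher, so adding them can lower accuracy.

Give the game three owls. The first plays a random direction, and the others play its copy and reversal in random order, with 300 ms gaps. All span base to base × 2^(rate × 0.3), which equalizes height. Ask which owl differed from the first.

Your rates are also too slow. Expect thresholds around 2.5 octaves/s, although evidence is thin and children vary widely. Practice at 11, shuffle doubling rates from 0.17 to 11 with ten trials per rate and direction, then bracket each child's transition.

Some children may never reach 80%. Fit each target direction with a Weibull function of log rate, loosening the lapse prior to 0 ± 30%. Convert both fitted accuracies to z scores, and report the rate where their sum, d′, reaches 0.77, stating that convention. Finally, look for opposite slopes against base frequency or worsening steep falls, which would reveal remaining height bias.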